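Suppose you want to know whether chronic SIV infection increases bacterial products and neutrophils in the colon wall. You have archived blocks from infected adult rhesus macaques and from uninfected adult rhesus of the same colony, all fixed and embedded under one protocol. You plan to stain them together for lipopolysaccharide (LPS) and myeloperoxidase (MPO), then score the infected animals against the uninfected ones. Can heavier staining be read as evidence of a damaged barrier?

Yes, the usual reading applies. These stains can mislead when one species supplies the standard for another. In at least one captive population, uninfected adult male African green monkeys carry as much colonic LPS and MPO as some chronically infected rhesus, despite a largely unbroken epithelium and nearly clean axillary nodes. A rhesus cutoff could label them diseased. Here the reference animals are rhesus from the same colony, processed identically, so the design already contains the right baseline.

Proceed as follows.

1. Cut sections from the same region of colon in both groups. Stain them in one batch with negative controls, so that differences between runs cannot pass for an effect of infection.
2. Code the slides to hide infection status, and keep the imaging settings fixed.
3. Photograph 9–12 random fields of lamina propria per animal at 200×. For each marker, divide the positive area by the area examined and multiply by 100.
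4. Average the fields to give one LPS value and one MPO value per animal. Compare the groups using these values, since fields from one animal are not independent.
5. To describe the epithelium itself, stain for claudin-3. In 3–4 stitched composites per animal at 100×, express the unstained length as a percentage of total epithelial length.
6. To describe spread, stain colon and any banked axillary node for LPS-core and E. coli. Only some infected rhesus have high node LPS, so a clean node does not cancel findings in the colon.

Weigh the rise in staining together with any breaks and spread, without insisting that every animal show all three. For these blocks, go ahead with the uninfected colony mates as the reference, and report a clear increase over them as evidence supporting barrier damage.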